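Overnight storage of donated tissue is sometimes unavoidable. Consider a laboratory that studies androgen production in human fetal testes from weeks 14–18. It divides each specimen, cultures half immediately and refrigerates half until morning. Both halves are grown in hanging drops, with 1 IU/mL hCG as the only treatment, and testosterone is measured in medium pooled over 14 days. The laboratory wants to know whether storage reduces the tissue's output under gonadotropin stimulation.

A hasty verdict that these cultures must be repeated without hCG would discard the right experiment. That objection belongs to cultures in which ketoconazole is used to create androgen deficiency. There, hCG can mask suppression, possibly by offsetting a partial enzyme block, and it is best confined to a separate stimulation arm.

Here the tissue receives no inhibitor, and stimulated output is the very quantity of interest. The hormone therefore belongs in both groups, and the ordinary paired analysis applies.

Average the fragments in each half, and calculate the percentage loss for each fetus as 100 × (1 − stored mean/fresh mean). Apply a paired test with the fetus as the unit, and report the confidence interval. Lower values in stored halves can be read as reduced output under stimulation. Cord structure and cleaved PARP staining help show whether tissue damage accompanies the loss.

Results with hCG in fetal explants are mixed between laboratories, so confirm the response locally by comparing a few spare fresh fragments with and without the hormone.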